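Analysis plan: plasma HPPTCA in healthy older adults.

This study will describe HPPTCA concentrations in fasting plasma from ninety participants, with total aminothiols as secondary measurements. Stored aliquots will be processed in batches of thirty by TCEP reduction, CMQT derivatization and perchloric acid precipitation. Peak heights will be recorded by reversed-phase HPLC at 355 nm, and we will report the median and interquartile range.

The HPPTCA peak depends on time since acidification, because unreacted CMQT captures this compound slowly in the acidified mixture. The response rises for approximately five hours at room temperature and remains constant for at least 48 hours thereafter. Prompt injection would understate participant concentrations, or inflate later results if the calibrators ran early. Cysteine changes very little and cannot indicate completion.

All tubes will therefore rest for five hours at room temperature between acid addition and centrifugation, with no cooling, neutralization or removal of reagent. Acidification and injection times will be logged, and only plateau injections will be accepted.

Because the interval derives from a single laboratory, one pooled preparation will first be measured hourly and on the following day. Any change in temperature, acidity or CMQT excess will trigger another check.

Identically treated plasma calibrators spiked at 1–100 µM will define the peak-height curve after subtraction of the endogenous response. Cysteine, cystine and pyridoxal phosphate will each be checked for interference. Absolute concentrations will be considered provisional until independently confirmed.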